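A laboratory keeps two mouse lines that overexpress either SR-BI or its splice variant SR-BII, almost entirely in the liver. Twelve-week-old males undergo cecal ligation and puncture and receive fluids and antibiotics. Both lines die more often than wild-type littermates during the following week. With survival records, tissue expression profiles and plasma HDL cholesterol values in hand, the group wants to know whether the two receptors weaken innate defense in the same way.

Split every genotype, including wild-type, into steroid and vehicle arms. The need follows from how the deaths arise.

Survival depends on both immune defense and adrenal output. Mouse adrenals make corticosterone from cholesterol supplied largely by HDL. Excess hepatic SR-BI probably diverts that supply, and it can nearly empty glands that scarcely express the transgene. A genotype comparison therefore mixes hormonal and direct immune effects. Replacement probes the hormonal part, so define, for each genotype:

Benefit = survival with steroids − survival with vehicle.

The wild-type survival advantage shrinks by the transgenic benefit minus the wild-type benefit. Because steroids can harm controls, the gap can close without any transgenic being saved. Each benefit must be read separately.

1. Measure stores at baseline and 24 hours after surgery in about five mice per group. Stain adrenal cryosections with Oil Red O and calculate 100 × droplet area / cortical area. Counterstain to outline blank cortices, and include wild-type tissue in every batch.

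2. Do not substitute plasma HDL cholesterol for staining. ELISA and enzymatic values may disagree, so run both on the same samples with sex-matched controls.

3. Compare septic corticosterone across genotypes, with about eight mice each. A rise alone does not show adequacy.

4. Immediately after surgery, inject 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate subcutaneously in 20 mL/kg saline containing 3% dimethyl sulfoxide, or vehicle alone. Give half doses daily for four more days. Add a glucocorticoid-only arm to see whether that suffices.

5. Allow roughly 15 to 20 mice per arm for a large rescue, and more to test a genotype-by-treatment interaction.

6. Infer an adrenal contribution when benefit, lipid loss and hormone deficit agree, since steroids also suppress inflammation directly. No benefit points elsewhere.

Evidence is limited to early, antibiotic-treated sepsis in males, so evaluate each line independently. A line can lose about half its adrenal lipid without a clear hormone deficit, and similar mortality need not mean a shared cause.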